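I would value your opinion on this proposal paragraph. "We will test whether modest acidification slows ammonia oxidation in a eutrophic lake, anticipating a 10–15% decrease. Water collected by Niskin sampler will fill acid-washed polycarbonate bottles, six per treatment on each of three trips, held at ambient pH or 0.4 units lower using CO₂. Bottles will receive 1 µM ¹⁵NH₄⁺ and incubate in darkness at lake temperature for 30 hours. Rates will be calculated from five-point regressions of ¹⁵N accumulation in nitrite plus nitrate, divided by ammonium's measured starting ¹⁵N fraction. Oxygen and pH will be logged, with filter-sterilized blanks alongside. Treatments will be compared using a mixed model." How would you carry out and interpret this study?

An ammonia oxidizer in one of these bottles shares its ammonium with a crowded community. Over 30 dark hours, algae and bacteria take up labelled and unlabelled ammonium, while grazers and decomposers release mostly unlabelled ammonium. The oxidizer may keep working steadily while its substrate becomes progressively poorer in ¹⁵N. In eutrophic water, that pool can turn over in roughly hours to days, so dividing by the starting fraction risks underestimating oxidation.

Would the error cancel between treatments? It would only if the label were diluted similarly in both, yet acidification could change grazing, excretion and uptake. As a rough illustration, average labelled fractions of 0.27 and 0.30 would create an apparent 10% decrease with no change in oxidation. That is the size of the anticipated effect. Five time points could look acceptably straight despite this, and sterile blanks cannot reveal biological recycling.

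Other risks seem smaller to me. Respiration could consume oxygen and shift pH, but both are logged. Measuring nitrite and nitrate together keeps onward nitrite oxidation from hiding the product. Lowering pH by 0.4 units reduces free ammonia by roughly 60%, but that is part of the mechanism under test. The added ammonium could stimulate oxidation if the ambient pool is small, which would make these potential rates, although both treatments receive the same addition.

I would run the study with one change: measure ammonium concentration and its ¹⁵N fraction at all five time points in both treatments, and calculate rates using the fraction over each interval. This would also show whether substrate ran out late in the incubation. A decrease that survives the correction would support short-term slowing by CO₂ acidification, whereas one that disappears would point to altered recycling. I am fairly sure that dilution is a real risk here, though unsure how much it will differ between treatments.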